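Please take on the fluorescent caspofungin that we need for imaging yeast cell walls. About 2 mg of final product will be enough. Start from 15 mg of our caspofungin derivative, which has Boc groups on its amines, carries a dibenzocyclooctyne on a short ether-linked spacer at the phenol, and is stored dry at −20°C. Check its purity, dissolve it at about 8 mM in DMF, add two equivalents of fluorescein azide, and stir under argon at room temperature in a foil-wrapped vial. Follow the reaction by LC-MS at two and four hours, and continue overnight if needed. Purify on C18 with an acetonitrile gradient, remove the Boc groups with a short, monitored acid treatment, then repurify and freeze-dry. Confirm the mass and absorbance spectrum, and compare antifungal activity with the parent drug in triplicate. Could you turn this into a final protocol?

Assuming a molecular weight near 1,750, my 15 mg is roughly 8.5 micromoles, so I need only about 12 to 15 percent overall yield. That leaves reasonable room for two purifications. Strained alkynes can deteriorate in storage, but the opening purity check covers that, and at 8 mM the click should be largely finished within hours. Two product peaks with the same mass would most likely be triazole regioisomers, which I can pool.

Acid could damage dibenzocyclooctyne, but it will already have become a stable triazole by then. The ether linkage and fluorescein should tolerate brief exposure. The peptide's aminal and benzylic alcohol are more vulnerable, so some degradation is possible, though monitoring and repurification already address it. Free dye, which could mislead the imaging, has two chances to be removed.

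The comparison with caspofungin needs a little thought. My product will be much heavier and probably a trifluoroacetate salt, so equal weights would understate its potency, and molar concentrations are the proper basis. The counterion should be negligible at assay dilutions. Fluorescein absorbs weakly in acid, so its spectrum belongs in mildly alkaline buffer. None of this gives me a reason to alter the route.

I will check the starting material by LC-MS, dissolve it to 8 mM in DMF (about 1.1 mL), and add two equivalents of fluorescein azide (about 17 micromoles), recalculating both from the exact molecular weight. I will stir under argon in foil at room temperature, sample at two and four hours, and continue overnight only if alkyne remains. After C18 purification with an acetonitrile gradient, I will dry the conjugate, treat it briefly with cold TFA until LC-MS shows Boc removal, promptly remove the acid, repurify and freeze-dry. Finally, I will confirm the mass and spectrum and compare activity with the parent in triplicate at matched molar concentrations.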